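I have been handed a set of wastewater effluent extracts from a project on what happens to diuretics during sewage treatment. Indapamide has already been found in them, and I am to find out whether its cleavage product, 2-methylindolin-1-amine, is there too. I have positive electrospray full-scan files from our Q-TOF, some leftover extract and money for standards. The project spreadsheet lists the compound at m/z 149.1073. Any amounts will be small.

My first concern is that spreadsheet mass. This is a free N-aminoindoline, which gives up two hydrogens easily, possibly in the source and possibly in solution. Most of its signal could lie 2.01565 Da below the protonated molecule, so I could call every sample negative just by looking in the wrong place.

I will make 147.0917 my main trace and keep 149.1073 as supporting evidence. Each gets its own window, initially ±0.003 Da, until I have checked our mass error.

That preference has a thin basis, and I do not know how much sensitivity it will buy on our instrument. I need a freshly dissolved standard, run in full scan at low collision energy, followed by spikes into effluent extract. Whichever ion repeatedly gives the better signal-to-noise ratio wins. I will not reject a faint peak because its weaker partner has vanished.

Identity is the next difficulty. Aerated sewage could plausibly contain 2-methylindol-1-amine, whose ordinary protonated ion is also 147.0917. Extra resolving power cannot help with identical formulas, so I will order that standard too and compare retention times. If my two traces rise and fall together at the aminoindoline's time, that points to oxidation after the column. A peak elsewhere points to a different compound already in the extract.

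The degree of oxidation may wander, so I will follow the ion ratio and response at several spike levels, in different effluents, and from the start of the batch to the end.

If I still see nothing, I will try 145.0760 for further oxidation products, treating any assignment as tentative. I will also rerun the extracts in negative mode for 4-chloro-3-sulfamoylbenzoic acid at 233.9633, the other half of the drug. If influent data exist, I can compare the products with the indapamide lost. A missing amine alone will not show that the drug escaped hydrolysis.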